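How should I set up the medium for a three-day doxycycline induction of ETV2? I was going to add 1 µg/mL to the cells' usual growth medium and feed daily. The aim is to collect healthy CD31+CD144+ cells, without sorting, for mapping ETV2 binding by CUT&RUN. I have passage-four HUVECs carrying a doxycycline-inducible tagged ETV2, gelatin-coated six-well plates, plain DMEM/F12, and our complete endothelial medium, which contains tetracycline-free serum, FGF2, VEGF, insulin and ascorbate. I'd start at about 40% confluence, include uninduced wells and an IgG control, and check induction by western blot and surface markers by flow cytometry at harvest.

Doxycycline added to complete medium will partly bind serum proteins and divalent cations, and some will degrade at 37°C. At 1 µg/mL, replaced daily, those losses should leave ample drug for a typical inducible system. The serum is tetracycline-free, so it should not switch on the uninduced wells, and the western blot will show both induction and any substantial promoter leak.

The cells receiving it are already endothelial. Passage-four HUVECs should start out almost uniformly positive for CD31 and CD144, and ETV2 promotes that identity, so there is no inefficient conversion step to leave a large unwanted population in an unsorted harvest. They could be lost through death or detachment, which would be likely over three days in plain DMEM/F12, but your complete medium supplies the serum and growth factors they already grow in. Drift toward a mesenchymal state is unlikely over so short a period at this passage with FGF2 and VEGF present. Starting at 40%, they will probably reach confluence around harvest, which HUVECs tolerate well with daily feeding.

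At harvest, the markers have one more way to disappear. CD144 is sensitive to trypsin, especially once calcium is removed, so harsh detachment could make healthy endothelial cells look negative by flow. It could also strip surface glycoproteins used for capture if your CUT&RUN protocol uses concanavalin A beads. After capture, the released DNA could reflect nonspecific cutting or off-target antibody binding as well as tagged ETV2, but the IgG and uninduced samples already address those possibilities.

Use your complete endothelial medium with 1 µg/mL doxycycline added fresh at each daily feed, and feed the uninduced wells on the same schedule. Keep the seeding density and controls as planned, and lift the cells on day three with a brief, gentle treatment such as Accutase.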